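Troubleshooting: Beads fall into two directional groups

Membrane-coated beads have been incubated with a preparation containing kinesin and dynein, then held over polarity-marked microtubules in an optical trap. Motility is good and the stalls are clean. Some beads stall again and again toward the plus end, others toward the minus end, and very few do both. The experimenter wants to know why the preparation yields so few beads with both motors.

Likely cause: The beads may already have both. On a 500-nm bead, motors on roughly nine-tenths of the surface cannot reach the microtubule. Attached motors and the nearby glass probably keep the bead from turning, so a long recording keeps testing the same face. A fluid coating is no guarantee of mixing, since a diffusing motor can leave the contact patch in around ten milliseconds but needs hundreds to bind. These explanations remain tentative, but you can test directly for hidden motors.

Remedy: Before changing the preparation, give each bead several orientations.

1. Allow about 45 seconds on the microtubule for activity, and note the direction of several stalls. This is one trial.
2. Raise the bead away from both microtubule and coverslip.
3. Turn the trap off briefly, watching the bead as it diffuses. This lets it tumble and is the essential step.
4. Catch the same bead, return it to the same microtubule, and record again.
5. Score "both" once it has clearly stalled each way. Otherwise, repeat until pⁿ + (1−p)ⁿ is below 0.05. Here n counts active placements, and p is initially the plus-directed share of one-way first placements. You need six at p = 0.5 and fourteen at p = 0.2, assuming similar beads and independent placements.

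Checks: If all beads have both motors, about 2p(1−p) should reverse on the first retest. Truly separate populations should give no reversals. You can also inhibit dynein with ciliobrevin. A shift to plus-end motion without loss of motile beads points to hidden kinesin. Be wary of kinesin tail peptide, which may lock kinesin to the track. Tug arrested beads with the trap, because an anchored bead tells you nothing about the opposing motor.

Limits: Use one diameter, as larger beads can reverse spontaneously more often. Support comes from simple membranes on latex, so measure your own reversal rate.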